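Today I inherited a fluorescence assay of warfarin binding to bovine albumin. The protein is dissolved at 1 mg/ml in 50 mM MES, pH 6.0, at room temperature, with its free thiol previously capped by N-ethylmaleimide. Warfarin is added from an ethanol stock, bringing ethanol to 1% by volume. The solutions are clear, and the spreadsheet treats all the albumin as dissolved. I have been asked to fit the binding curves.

Can I trust albumin's ordinary solubility here? I could not if it were denatured in SDS and mixed with carboxylate beads in roughly 60% ethanol. Those are SP3 conditions, which pull nearly all of it from solution even at pH 6.0. My albumin is folded and sees only 1% ethanol, far too little to precipitate it, so the spreadsheet's assumption holds. I will calculate its concentration as stock concentration times added volume divided by final volume, subtract the matching solvent blanks and fit the curves in the normal way.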